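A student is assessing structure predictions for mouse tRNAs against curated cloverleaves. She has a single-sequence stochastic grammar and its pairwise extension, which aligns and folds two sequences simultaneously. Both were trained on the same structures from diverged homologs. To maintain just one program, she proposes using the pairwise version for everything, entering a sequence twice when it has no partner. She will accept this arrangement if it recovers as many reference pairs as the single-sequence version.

1. What would a quick approval get wrong?

It would overlook false pairs. Her criterion measures only sensitivity, or correct/reference pairs, which should barely move. However, the pairwise grammar may have learned to associate conservation with pairing, and duplicates are conserved throughout. The resulting surplus can lower positive predictive value (PPV), or correct/predicted pairs, by something approaching ten points.

2. How can she find out whether this happens in her model?

She should fold each tRNA alone, with its duplicate, and with a diverged homolog, always scoring only the target and reporting both measures. Dividing sensitivity by PPV gives the number of pairs predicted per reference pair. If duplicates push this number up at steady sensitivity, the grammar is predicting too many pairs. The check matters because the evidence covers a single grammar, and the conservation explanation has not been tested separately.

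3. Which arrangement should she adopt?

She should keep both programs. The pairwise version suits targets with a partner of roughly 55–80% identity, where both measures should improve. Targets with only identical partners should go to the single-sequence version.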